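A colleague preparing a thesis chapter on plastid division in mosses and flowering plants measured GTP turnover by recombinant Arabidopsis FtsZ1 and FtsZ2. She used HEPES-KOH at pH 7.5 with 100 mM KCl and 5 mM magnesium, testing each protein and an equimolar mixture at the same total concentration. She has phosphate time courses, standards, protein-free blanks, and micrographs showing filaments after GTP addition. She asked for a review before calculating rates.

Her conditions are appropriate, and she can proceed with the calculation. The point to check in a project spanning these plants is the source of the proteins. Physcomitrella FtsZ1-2 and FtsZ2-1 come out of solution near neutrality or when salt is raised, which is why they are handled in alkaline, sodium-free glycine buffer. Both of hers come from Arabidopsis and work under ordinary FtsZ conditions. Repeating the measurements at pH 10 would correct nothing.

She should convert the readings to phosphate concentrations using her standards, subtract the blank at each time point, and fit a line to the linear part of each time course. Dividing the slope, in µM phosphate per minute, by total FtsZ in µM gives GTP hydrolyzed per subunit per minute.

Because she held total protein constant, the mixture can be compared directly with the individual proteins. The chapter should give the variation among replicates and state the buffer, temperature and protein concentration beside the rates, since all three affect turnover.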